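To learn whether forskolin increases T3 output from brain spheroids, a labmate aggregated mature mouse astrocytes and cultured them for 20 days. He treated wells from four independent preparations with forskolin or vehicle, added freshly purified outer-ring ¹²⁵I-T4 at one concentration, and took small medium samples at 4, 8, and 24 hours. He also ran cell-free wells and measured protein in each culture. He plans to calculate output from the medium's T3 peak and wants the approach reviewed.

Quantify labeled T3 in the medium against the cell-free wells, just as he proposes. This works whenever the new hormone survives and leaves the cells, and his spheroids are made of mature astrocytes, which export T3.

The approach becomes unreliable in cerebral organoids of about the same age that consist mostly of neural precursors. Those can have active deiodinase-2 without releasing detectable product, possibly because they retain it or because deiodinase-3 destroys it. They need a sonicate assay with unlabeled T3 to protect the product. His cells were already mature when aggregated, so the shared shape and culture age give no reason to change methods. A sonicate would also measure enzyme capacity, whereas he wants the output of living cells.

He can finish the work as follows.

1. Mix each medium sample with two volumes of cold methanol and centrifuge it. Dilute the supernatant with 20 mM ammonium acetate, then separate it by chromatography with radiation detection.
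2. Express the T3 peak as a fraction of all counts, and subtract the fraction in the cell-free well from the same time. This removes contributions from tracer impurities and spontaneous breakdown.
3. Plot the corrected fraction against time. Select a point in the linear range at which both treatments have used less than 20% of their T4.
4. Confirm, as routine quality control, that labeled iodide and T3 have increased by similar amounts.
5. Compute output as 2 × corrected fraction × total pmol T4 in the well ÷ (mg protein × hours). The multiplier is needed because half of the tracer conversions release the label as iodide.
6. Average replicate wells, and compare forskolin with vehicle within each preparation, treating the four preparations as the independent replicates.

The design is sound as it stands. He should report the result as net T3 release in pmol/mg/h and state the T4 concentration used.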